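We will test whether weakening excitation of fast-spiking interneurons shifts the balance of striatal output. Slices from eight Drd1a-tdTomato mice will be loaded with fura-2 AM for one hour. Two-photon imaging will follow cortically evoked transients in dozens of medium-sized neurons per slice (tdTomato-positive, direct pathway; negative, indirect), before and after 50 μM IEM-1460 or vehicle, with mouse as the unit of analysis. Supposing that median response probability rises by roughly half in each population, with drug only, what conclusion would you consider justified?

The justified conclusion is that IEM-1460 makes both direct and indirect pathway neurons more likely to respond to cortical input, with no evident shift in the balance between them. This fits fast-spiking interneurons providing feedforward inhibition to both populations.

The design supports that reading. The lack of a rise with vehicle argues against elapsed time, dye changes or repeated stimulation as the cause. Both populations are imaged in the same slices, so they share stimulation and drug exposure, and analysing by mouse avoids treating hundreds of cells as independent replicates.

One might wonder about identifying indirect pathway cells by the absence of tdTomato, since interneurons are also unlabelled. However, projection neurons make up roughly 95% of striatal neurons, so interneurons would be only about a tenth of the negative cells, and selecting medium-sized somata removes the large cholinergic ones. A few unlabelled direct pathway cells may also be included. For these strays to raise the median by half while true indirect pathway cells stayed unchanged, they would have to form a large share of the group. They do not, so the classification is adequate for this result.

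The direction also makes pharmacological sense. IEM-1460 blocks calcium-permeable AMPA receptors, on which fast-spiking interneurons depend much more heavily than projection neurons do. Any direct block of excitation in projection neurons would tend to lower their response probability, whereas loss of inhibition would raise it.

The report should give the change in each pathway and the within-mouse difference between those changes, with a confidence interval showing how large an imbalance remains compatible with the data. The main finding is a broadly similar increase in recruitment of both output pathways in the slice.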